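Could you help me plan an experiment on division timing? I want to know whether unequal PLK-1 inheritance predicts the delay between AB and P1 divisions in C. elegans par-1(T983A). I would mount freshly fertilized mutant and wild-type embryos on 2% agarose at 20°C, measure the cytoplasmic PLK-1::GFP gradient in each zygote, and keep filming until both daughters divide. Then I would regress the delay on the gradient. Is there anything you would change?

Each point in your regression will come from an embryo that built its gradient outside the mother, pressed beneath glass. Compressed par-1(T983A) zygotes can give variable results. The load may interfere with polarity as it forms, or the culprit may be early dissection, time in buffer or illumination, and your design cannot choose among them. Any of these could distort the relationship you want, even with wild type mounted alongside.

1. Choose pronuclear meeting for every gradient measurement. Divide anterior by posterior cytoplasmic intensity after subtracting background, avoiding the bright centrosomes and nuclei. Gradients in this mutant are shallow even after late mounting and weaken during mitosis, so mixed stages would blur your predictor.

2. Run a pilot with four preparations per genotype. Mount before migration or during migration, each on your normal pad or with spacers thicker than the embryo. Keep temperature and imaging settings constant.

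3. Examine both the average gradient and its spread. A displacement or widening seen only on pads argues for pressure. One seen in early embryos with either mount argues for handling or time out of the uterus.

4. If early embryos differ, start by seeing whether polarization inside the mother solves it. Dissect in M9 and stage under transmitted light as soon as you lower the coverslip. Admit a zygote only when its maternal pronucleus is already heading toward the paternal one, or has just reached it. This is the step to be strictest about, because having two visible pronuclei does not qualify an embryo.

5. Make that decision for both genotypes with the fluorescence off. Pass over young or borderline embryos, and do not return to them once they have aged on the slide.

6. Follow accepted embryos through both daughter divisions, and fit the delay against the gradient within each genotype.

Should pads disturb even the late group, try spacers for the movies. Otherwise, since your question needs no frames before migration, collect the main dataset from late-mounted embryos.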